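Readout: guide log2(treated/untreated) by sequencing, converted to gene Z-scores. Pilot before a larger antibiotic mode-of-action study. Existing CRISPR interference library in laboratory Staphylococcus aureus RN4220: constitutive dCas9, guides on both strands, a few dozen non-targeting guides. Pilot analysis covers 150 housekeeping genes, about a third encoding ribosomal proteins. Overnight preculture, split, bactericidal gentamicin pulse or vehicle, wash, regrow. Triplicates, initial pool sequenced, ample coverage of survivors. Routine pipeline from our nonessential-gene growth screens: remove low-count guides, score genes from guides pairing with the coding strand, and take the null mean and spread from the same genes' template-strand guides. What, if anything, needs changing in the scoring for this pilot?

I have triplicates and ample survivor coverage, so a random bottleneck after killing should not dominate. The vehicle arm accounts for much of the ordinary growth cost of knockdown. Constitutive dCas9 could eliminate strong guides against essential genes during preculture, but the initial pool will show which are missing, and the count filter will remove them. That could cost me much of the panel, since a third of it encodes ribosomal proteins and most of those are essential. Before giving them up, I should ask whether any milder knockdowns remain in the pool.

Template-strand guides block transcription poorly, but can still reduce it. In our nonessential-gene screens that would rarely show. Growth depends closely on ribosome supply, however, so a small reduction here could slow translation while letting the strain persist. Gentamicin kills actively translating cells best, so I would expect many such strains to survive better, though only the data can show by how much. The vehicle arm cannot cancel protection that appears only with the drug.

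These guides could therefore report on the very genes I would otherwise lose. Using them as the null would subtract that signal and make inert guides look sensitizing.

I'll take the null mean and spread from the non-targeting guides, a few dozen being enough for pilot rankings. I'll score each orientation separately wherever at least two guides have adequate untreated counts, labelling template-strand results as partial knockdowns. I'll look for a modest cost in vehicle relative to the initial pool as support for real repression, and treat flat template-strand scores as inconclusive.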